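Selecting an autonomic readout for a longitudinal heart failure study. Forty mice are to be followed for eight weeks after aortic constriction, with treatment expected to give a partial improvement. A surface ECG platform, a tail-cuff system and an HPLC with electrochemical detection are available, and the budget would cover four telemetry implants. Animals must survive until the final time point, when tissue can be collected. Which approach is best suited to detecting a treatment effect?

I would make terminal left ventricular noradrenaline by HPLC the primary autonomic endpoint, with serial conscious ECGs as a secondary measure. A partial improvement needs all forty animals, and noradrenaline depletion in the failing ventricle reflects weeks of altered sympathetic function, making it less vulnerable to handling than a brief HRV recording. Four implants give only two mice per arm, while tail-cuff readings are affected by restraint and taken downstream of the constriction.

Allocate about eight shams and sixteen to each constricted group, randomising after confirming the gradient by Doppler if available. That gives 80% power for a difference of about one standard deviation, somewhat larger after deaths, so check that your expected effect is that big.

Collect tissue at the same time of day with identical handling and euthanasia. Weigh and snap freeze the same ventricular region and store it at minus 80°C. Homogenise in about ten volumes of cold 0.1 M perchloric acid with 0.1 mM EDTA, add DHBA as the internal standard, and extract on alumina. Measure DHPG too if your method resolves it, since its ratio to noradrenaline adds information on turnover and reuptake that content alone cannot give. Report results per gram and per ventricle, because hypertrophy itself dilutes the concentration. Establish the assay on spare tissue first, ideally confirming depletion in your model.

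For the time course, habituate the mice and record 10 to 15 minutes of quiet ECG at 2 kHz or above, at baseline and weeks two, four and eight. Analyse heart rate and RMSSD with a mixed model, bearing in mind that rates above 700 bpm leave little variability to measure.

Telemetry becomes the better choice if the treatment is mainly vagal or its timing is the central question, provided you can borrow enough implants for eight to ten per group. Otherwise, spend that money on echocardiography and tyrosine hydroxylase staining, which helps distinguish depleted stores from lost nerves.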